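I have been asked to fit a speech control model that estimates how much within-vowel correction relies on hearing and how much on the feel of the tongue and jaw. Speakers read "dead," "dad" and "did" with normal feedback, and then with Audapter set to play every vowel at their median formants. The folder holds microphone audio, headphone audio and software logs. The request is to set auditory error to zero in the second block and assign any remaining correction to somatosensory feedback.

Both weights depend on that zero, so I need to measure it first. Audapter filters real speech using imperfect formant estimates, and natural deviations are small enough for those errors to matter. Gain 0 can leave about half the measured deviation. If I enter zero, any response to that remainder gets credited to somatosensation.

The logs only contain requests, so I will run both audio channels through an independent offline tracker. I will average over 5–30% of each vowel, when feedback could prompt a correction, and over 40–60%. Each formant becomes c = 1200 × log2(F / baseline median), with offline medians by speaker, vowel and window. Then D = sqrt(c1² + c2²), and each speaker's R is mean heard D / mean produced D.

Normal feedback should give R near 1. I will also inspect tracks, since offsets and offline errors can inflate the remainder.

The model gets the measured heard deviations, and my report gets R. I don't know whether the remainder is audible, so unless it is negligible early on, I cannot call this block purely somatosensory.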